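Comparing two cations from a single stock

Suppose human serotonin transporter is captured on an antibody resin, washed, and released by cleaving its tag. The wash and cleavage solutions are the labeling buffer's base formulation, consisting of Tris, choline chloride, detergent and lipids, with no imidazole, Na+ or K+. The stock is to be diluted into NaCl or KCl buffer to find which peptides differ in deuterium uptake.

Dilute the same stock by the same factor into two buffers that differ only in their cation. Match the final salt concentration, pH, temperature and equilibration time, and use the same deuterium fraction for labeling. Run triplicates at each time point, then quench and digest all samples alike.

Dilution calls for more care when the stock is an imidazole eluate from a nickel column. Detergent-solubilized serotonin transporter samples containing imidazole show raised exchange in several regions in K+, with little change in Na+. Equal carryover can then distort the comparison, and the protein should first be dialyzed into each target buffer.

Here, however, the protein is washed and cleaved from its resin in the base formulation itself. The stock brings no eluent into either sample and no sodium into the potassium sample. Dialysis would add a handling step with neither substance there to remove.

Proceed by simple dilution. For each peptide, subtract uptake in Na+ from uptake in K+, and assign differences that clearly exceed replicate error to the change of cation.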